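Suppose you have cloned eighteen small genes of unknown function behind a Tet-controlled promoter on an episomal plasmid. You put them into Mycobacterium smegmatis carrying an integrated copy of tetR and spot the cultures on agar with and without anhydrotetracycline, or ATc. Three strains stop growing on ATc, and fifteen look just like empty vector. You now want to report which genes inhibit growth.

Those fifteen are still undecided. ATc does not necessarily lift repression fully, so a protein can stay below its inhibitory threshold, even with more inducer or less repressor. Transform equal amounts of all eighteen plasmids into cells lacking TetR, and divide each one's colonies per microgram by the empty vector's. Expect inhibitors to fall about a thousandfold or more, while other constructs may fall tenfold. Start your cutoff near 0.01, adjust it to your replicates, and confirm normal yields in uninduced TetR cells. A reproducible positive in either test counts.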